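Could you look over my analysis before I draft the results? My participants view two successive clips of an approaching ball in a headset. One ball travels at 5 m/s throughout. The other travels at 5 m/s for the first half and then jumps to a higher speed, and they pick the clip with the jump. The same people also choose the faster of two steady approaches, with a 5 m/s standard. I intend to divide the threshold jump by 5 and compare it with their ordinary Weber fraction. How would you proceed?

A hasty decision to halve the jump would make your participants look twice as sensitive as they are. Halving belongs to designs where the changing ball goes from V − d to V + d against a steady V. There the final speeds differ by just half the jump, so quoting all of it inflates the threshold.

Both your balls set off at 5 m/s. The jump already equals the difference between their final speeds, so your plan is right.

Fit each person's accuracy against the whole jump, and fit the steady task against test speed minus 5. Read both curves at 75% correct and divide both thresholds by 5. Keep everything in simulated world speed, since retinal speed rises even during a steady approach.

Then calculate each participant's ratio of jump threshold to steady threshold, and put a confidence interval on the group estimate. If it lies above 1, people need a larger final-speed difference in the jump task, although that alone will not tell you which strategy they used.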